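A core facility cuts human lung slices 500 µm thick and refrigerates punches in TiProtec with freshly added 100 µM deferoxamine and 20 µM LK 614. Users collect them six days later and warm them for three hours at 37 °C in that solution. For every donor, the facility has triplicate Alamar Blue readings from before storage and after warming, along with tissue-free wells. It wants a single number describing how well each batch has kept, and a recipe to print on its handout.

Each reading is the sum of background fluorescence and dye reduced by the tissue. With punch size and incubation time fixed, and the assay in its linear range, signal = blank + k × activity, where k is a constant for the assay settings.

Subtracting the blank leaves k × activity. Dividing by the same donor's corrected baseline then cancels k and accounts for that donor's starting level. Averaging the triplicates first, we obtain:

Retained activity (%) = 100 × (stored signal − blank) / (baseline signal − blank).

This ratio includes any harm done by the solution itself. When lung slices spend three to four weeks in the cold and are rewarmed in their storage solution, the two iron chelators can lower it roughly two- to fivefold, without a matching change in live/dead staining. That would be a reason to omit them.

These punches are stored for six days, well inside the two weeks during which metabolism holds up similarly with or without chelators. The facility should therefore print its existing supplemented recipe and report the ratio for each donor as an ordinary measure of preservation.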